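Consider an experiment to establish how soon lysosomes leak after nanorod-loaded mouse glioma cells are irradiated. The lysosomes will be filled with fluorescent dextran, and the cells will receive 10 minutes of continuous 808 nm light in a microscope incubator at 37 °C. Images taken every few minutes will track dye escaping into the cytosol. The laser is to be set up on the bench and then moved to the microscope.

An 808 nm exposure that spares viability at room temperature harms some mouse glioma cultures at 37 °C, even without nanorods. Leakage timed at a bench-chosen power might therefore reflect laser injury. Nor is a bench rise of merely 2 °C evidence of safety. Instead, expose rod-free cells to increasing powers inside the microscope incubator, using a separate culture for each 10-minute exposure. Compare their viability a day later with unirradiated cultures kept likewise. Record the leakage time course below the first damaging power, imaging laser-only cells in each session.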